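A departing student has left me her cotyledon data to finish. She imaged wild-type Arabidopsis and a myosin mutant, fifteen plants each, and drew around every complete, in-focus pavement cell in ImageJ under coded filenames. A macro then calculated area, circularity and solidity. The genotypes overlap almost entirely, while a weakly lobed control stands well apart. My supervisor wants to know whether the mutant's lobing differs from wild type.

Shape tables come from whichever cells receive outlines. When software finds those outlines, it can skip large, intricate cells and hide increased lobing. Here the student drew every eligible cell, blind, and the macro only did arithmetic, so there was no such filter and I have nothing to retrace.

I'll average circularity and solidity per plant and estimate the mutant's difference from wild type with confidence intervals. If they exclude a biologically meaningful shift, I'll report unchanged lobing. If they span both zero and such a shift, I'll call the result inconclusive.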